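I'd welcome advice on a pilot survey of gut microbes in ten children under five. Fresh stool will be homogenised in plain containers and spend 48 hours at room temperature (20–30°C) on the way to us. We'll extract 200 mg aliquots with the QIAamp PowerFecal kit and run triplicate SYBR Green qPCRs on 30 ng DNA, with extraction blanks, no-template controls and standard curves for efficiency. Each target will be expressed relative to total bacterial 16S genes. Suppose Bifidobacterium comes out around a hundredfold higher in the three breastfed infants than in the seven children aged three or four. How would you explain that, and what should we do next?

qPCR counts DNA from living and dead cells alike, so your ratio changes in transit only as organisms multiply or their DNA breaks down. Two warm days without preservative will allow some of both, particularly growth of Enterobacteriaceae. Could that produce your result? Stool is already densely populated, leaving room for few doublings of the total, and I would expect an abundant, sturdy genus such as Bifidobacterium to shift by roughly a few-fold at most. A hundredfold gap needs the equivalent of nearly seven doublings in one group's favour, despite both having the same journey. Storage could alter the exact figure, but is very unlikely to create that contrast.

The natural explanation is diet and age. Human milk oligosaccharides favour infant bifidobacteria, which often make up half or more of a breastfed baby's community. After weaning, Bacteroides and fibre-fermenting Firmicutes take over, and bifidobacteria can fall to a few percent or less.

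Next, plot each child's value, treating the triplicates as technical repeats, and report an approximately hundredfold difference in relative 16S abundance between three infants and seven older children. Because feeding and age coincide here, the larger survey should compare breastfed and formula-fed infants of the same age, ideally following them through weaning and recording delivery mode, antibiotics and probiotics. Assays for B. longum subsp. infantis, B. breve and B. bifidum would show which organisms account for the difference.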